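How can a solvent ruin an assay? I have been reading about one in which an enzyme's product is detected as it pushes a fluorescent dye out of a molecular cage. DMSO, added merely to dissolve inhibitors, binds that cage feebly, but so outnumbers the dye that it evicts it. Evidently abundance can turn any helper into a participant.

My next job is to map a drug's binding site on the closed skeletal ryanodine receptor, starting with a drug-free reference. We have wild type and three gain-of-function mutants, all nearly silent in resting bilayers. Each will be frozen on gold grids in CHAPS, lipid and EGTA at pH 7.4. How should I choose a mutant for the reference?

I too have a plentiful helper, and its slight preferences could add up. CHAPS corresponds to DMSO and the channel to the cage, whose state I would credit to the protein alone. The analogy gives no direction, but a sensitized receptor can be mostly open in CHAPS with lipid while wild type stays shut, probably because the detergent favours opening. Choosing by resting activity could leave me without a closed reference, although not every mutant responds this way.

Unlike DMSO, my detergent can't simply be replaced with water, so I must anticipate its effect. I'll record all four channels in bilayers with 2 mM ATP at 40 nM free calcium, which can expose differences hidden at rest, and choose the mutant that opens least. Then I'll collect pilot data on it and on wild type, with identical detergent, buffer, grids and processing, and compare their closed fractions before committing to a full collection.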